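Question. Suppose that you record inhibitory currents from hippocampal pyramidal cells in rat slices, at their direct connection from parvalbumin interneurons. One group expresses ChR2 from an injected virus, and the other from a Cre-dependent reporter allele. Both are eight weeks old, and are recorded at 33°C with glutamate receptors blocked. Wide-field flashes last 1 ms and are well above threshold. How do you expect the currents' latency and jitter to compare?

Model answer. Temperature strongly affects synaptic timing, but it is the same in both groups and cannot separate them.

What does differ is how readily the first step in a chain of events is triggered. A slower first step adds time, but if it adds the same time on every trial, the whole distribution slides along without widening. A standard deviation grows only when the added time itself varies.

Here the first step is bringing axons to threshold. A reporter allele probably supplies less ChR2 than a virus, so the axons may fire later, although a strong flash should still fire them reliably. Anyone who scaled up the jitter along with the latency would probably overestimate it, and undervalue the reporter rats for precise work.

At connections from dopamine axons to striatal neurons in mice, reporter expression can lengthen latency without detectably raising jitter. The evidence is limited to that pathway, so for these rats I would predict a later mean and similarly low jitter as a suspicion to be tested. I would match light power, estimate any offset from pilot cells, and measure from flash onset to current onset on single sweeps. I would then compare per-cell means and per-cell standard deviations in separate Mann–Whitney tests, with confidence intervals. If the prediction holds, the means should separate while the standard deviations overlap.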